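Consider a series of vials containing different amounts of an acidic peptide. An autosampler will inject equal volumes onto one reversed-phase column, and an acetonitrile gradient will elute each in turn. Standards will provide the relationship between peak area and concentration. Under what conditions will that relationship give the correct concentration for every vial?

Ideally, area equals kC, where C is concentration and k is the response factor. However, at least one acidic peptide reportedly leaves material from concentrated C18 injections that emerges in the next run. In that case,

area = kC + R,

where R is the area inherited from earlier injections. Dividing by k overestimates concentration by R/k. The relative error, R/(kC), is greatest when a dilute vial follows a concentrated one.

A stronger gradient cannot be assumed to make R zero, since the effect reportedly remains at 98% acetonitrile. Setting C to zero, however, gives area = R. A blank after a concentrated injection thus reveals carry-over directly. Follow a water blank with 75 µg/mL protamine alone, which might free additional peptide.

Carry-over is reportedly less evident with more protamine, making a 75 µg/mL spike one reasonable remedy, though not necessarily the best. Because spiking could also change k, standards and samples, including separated supernatants, must all receive it.

For this series, measure the blanks first. If R is appreciable, test the spike and adopt it when R becomes negligible with clear mixtures, resolved peaks and confirmed recovery.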